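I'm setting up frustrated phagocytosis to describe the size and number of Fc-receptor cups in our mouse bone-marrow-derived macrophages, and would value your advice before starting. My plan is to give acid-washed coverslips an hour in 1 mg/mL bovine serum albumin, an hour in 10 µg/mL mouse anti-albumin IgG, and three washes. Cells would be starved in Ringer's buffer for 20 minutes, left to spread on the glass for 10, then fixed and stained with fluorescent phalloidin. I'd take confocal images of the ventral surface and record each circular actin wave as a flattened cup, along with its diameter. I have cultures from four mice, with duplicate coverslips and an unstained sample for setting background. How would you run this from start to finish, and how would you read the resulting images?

The main interpretive question is whether attachment alone could produce your waves. Macrophages can make ventral actin structures without antibody, and albumin or its contaminating endotoxin can provide some stimulation. To mislead you, though, these would have to generate rings at a rate approaching that on IgG. Albumin-covered glass is poorly adhesive, and ten serum-free minutes gives little time for mature podosome rosettes, whereas immobilized IgG drives rapid spreading. I expect the background to be small. An albumin-only coverslip will show this directly, which your unstained sample cannot.

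The liquids could also interfere with the coating. Albumin in the Ringer's buffer, or carried over in serum, could compete for the antibody, but washed cells in protein-free buffer bring too little to strip a bivalently bound layer. Your three washes remove free IgG that might occupy receptors, and twenty minutes of starvation is mild in buffer containing glucose, calcium and magnesium.

I would run it essentially as planned. Rinse the acid off thoroughly, coat with albumin, rinse, add antibody and wash, keeping the glass wet. Lift the cells gently without trypsin, wash, and starve them in suspension. Let them spread for ten minutes at 37°C, then fix in 4% methanol-free formaldehyde for about 15 minutes, permeabilize briefly in 0.1% Triton and stain. Take short confocal stacks from the glass upward in randomly chosen fields.

Expect well-spread cells on IgG, a proportion with circular ventral actin waves, and fewer, rounder cells with few rings on albumin alone. You can reasonably read those waves as flattened Fc-receptor cups. Count bands of actin surrounding a dimmer center, excluding isolated puncta and dorsal ruffles. For each mouse, report the fraction of cells with rings, rings per cell and peak-to-peak diameter, treating these as a ten-minute snapshot of moving structures.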